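The transporter SLC7A11 cannot reach the cell surface without a companion protein, SLC3A2. Engineer cells to make more transporter and they tend to gain less activity than expected, probably because other transporters already employ the available companions.

Antibody tests can disappoint in a related way. Pool several peptides in a well at a fixed total, and weak responses may disappear, probably because matching peptides lie too far apart for antibodies to grip two. In each case, a fixed allowance is divided among more users.

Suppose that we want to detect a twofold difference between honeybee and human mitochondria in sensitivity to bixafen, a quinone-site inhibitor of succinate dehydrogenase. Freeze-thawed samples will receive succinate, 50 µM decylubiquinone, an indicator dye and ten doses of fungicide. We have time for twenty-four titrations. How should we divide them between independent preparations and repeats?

Before counting replicates, count the users of the binding site. Decylubiquinone takes places that bixafen needs, much as rival transporters are thought to take companions. Bixafen will seem weaker by an uncertain factor that may differ between species, and repetition would only make a false difference more convincing.

Spend the titrations on succinate:cytochrome c reductase, read at 550 nm with no added quinone and with starting enzyme activity matched. Reserve half for controls using 20 mM glycerol-3-phosphate, which bypasses the target but shares the native quinone and complex III. That allows six independent preparations per species, each tested both ways. If the two half-inhibitory doses lie close together, as they can for bixafen in bees, report that both complexes may contribute.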